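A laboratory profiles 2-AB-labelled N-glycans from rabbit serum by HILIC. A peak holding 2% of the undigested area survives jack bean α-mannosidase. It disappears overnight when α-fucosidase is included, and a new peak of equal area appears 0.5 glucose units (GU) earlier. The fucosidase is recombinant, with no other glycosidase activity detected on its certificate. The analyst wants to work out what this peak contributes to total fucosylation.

Hastily discarding this peak as a digestion artefact would understate fucosylation by two percentage points. The assignment follows from how peaks move.

1. A glycan elutes earlier when it loses a sugar, so the candidate sugars are the substrates of every activity in the tube.
2. Mannosidase alone did nothing, so the first cut required something in the fucosidase preparation.
3. With bovine kidney enzyme, that could be fucosidase or trace β-N-acetylglucosaminidase. The latter can uncap a fucose-free, GlcNAc-terminated glycan overnight and expose it to mannosidase. A separate glucosaminidase digest and a mass check would then be needed.
4. This preparation is recombinant and has no detectable side activity, which leaves fucose as the sugar removed.
5. Each glycan carries one label, so a parent should yield a product of equal area. Losing core fucose should place that product about 0.5 GU earlier. Both expectations are met.

Assign the peak as fucosylated. Its contribution is 100 × peak area ÷ total glycan area in the undigested profile, which is 2%.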